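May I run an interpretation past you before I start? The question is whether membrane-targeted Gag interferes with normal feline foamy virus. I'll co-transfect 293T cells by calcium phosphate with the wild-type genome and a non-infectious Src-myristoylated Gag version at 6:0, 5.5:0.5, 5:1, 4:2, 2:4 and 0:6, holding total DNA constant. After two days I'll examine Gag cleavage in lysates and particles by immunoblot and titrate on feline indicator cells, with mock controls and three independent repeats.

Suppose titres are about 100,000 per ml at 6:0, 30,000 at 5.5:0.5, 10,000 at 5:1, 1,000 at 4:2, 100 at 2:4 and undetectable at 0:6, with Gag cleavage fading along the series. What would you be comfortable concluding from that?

My first concern is that wild-type DNA falls as mutant DNA rises. If titre tracks dose, dilution predicts roughly 92,000, 83,000, 67,000 and 33,000 per ml across the mixtures. Your values are about 3, 8, 70 and 300 times lower. For dilution to explain the early points, titre would have to scale with roughly the twelfth power of dose, which is implausible. Competition for expression machinery should also be small with near-identical plasmids at constant total DNA.

Calcium phosphate delivers many plasmids per cell, so most producing cells should make both proteins. With hundreds or more Gag molecules per capsid, an 8% mutant share could supply dozens of copies, making a threefold loss reasonable.

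I am more cautious about cleavage, because poorly processed mutant Gag would increasingly dominate the blot even without affecting wild-type Gag. At 5:1, simple mixing should still leave roughly 83% of the cleaved product, so only a clearly greater loss suggests inhibited processing.

I would comfortably conclude that Src-myristoylated Gag inhibits infectious virus production in a dose-dependent, dominant-negative manner. Co-assembly into defective capsids is the likeliest explanation, although these data alone don't establish it or show that impaired cleavage causes the loss.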